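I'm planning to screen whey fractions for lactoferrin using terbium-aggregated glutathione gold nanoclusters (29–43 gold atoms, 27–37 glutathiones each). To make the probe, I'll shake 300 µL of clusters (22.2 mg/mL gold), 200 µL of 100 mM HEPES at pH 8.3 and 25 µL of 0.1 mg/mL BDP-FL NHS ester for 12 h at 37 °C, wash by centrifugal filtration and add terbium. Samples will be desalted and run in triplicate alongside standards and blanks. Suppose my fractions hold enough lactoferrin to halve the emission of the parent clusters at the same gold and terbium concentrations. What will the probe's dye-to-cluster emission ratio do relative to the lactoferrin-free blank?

Ratiometric labelling is most familiar on proteins and larger particles, where it relies on available amines, a label sparse enough to leave the carrier's behaviour intact, and a dye that largely ignores the analyte. The question is whether these very small clusters meet the same conditions.

Each glutathione supplies an amine for coupling and two carboxylates for terbium binding. The reaction contains about 6.7 mg of gold, or 34 µmol, which corresponds to roughly 1 µmol of clusters and 30 µmol of glutathione. The 2.5 µg of dye is only about 6 nmol. Even complete coupling would label about one cluster in 150 and one ligand in 5,000. Hindering terbium-induced brightening would require modifying a substantial share of the surface, whereas here more than 99% of the clusters carry no dye at all. The probe should aggregate and disperse like its parent. BDP-FL is bright enough to be measurable at this loading, and its emission is fairly insensitive to pH and polarity.

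Energy transfer from dye to gold is also plausible at these distances. However, so few donors should add little to the emission of clusters that are all being excited directly. Quenching by the dye's own cluster would be present in both blank and sample, and would largely cancel. Quenching by neighbouring clusters could ease on dispersal, brightening the dye somewhat, but this would reinforce the response and would be shared by the standards. Cancelling the response would require the dye signal also to halve on dispersal, and there is no good reason to expect that.

The dye-to-cluster ratio should therefore rise to roughly twice that of the lactoferrin-free blank, because the orange cluster emission halves while the green dye emission stays approximately constant. Concentrations can be read from the accompanying standards as planned.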